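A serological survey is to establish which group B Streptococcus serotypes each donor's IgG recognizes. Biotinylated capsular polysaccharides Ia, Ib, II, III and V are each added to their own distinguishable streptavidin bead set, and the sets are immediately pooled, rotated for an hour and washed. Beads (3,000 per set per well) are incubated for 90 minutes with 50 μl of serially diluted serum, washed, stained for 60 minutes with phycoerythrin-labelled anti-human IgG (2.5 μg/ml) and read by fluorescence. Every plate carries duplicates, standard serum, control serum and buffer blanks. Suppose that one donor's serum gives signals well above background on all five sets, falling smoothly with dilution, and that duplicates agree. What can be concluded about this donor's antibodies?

The donor probably has IgG against at least one of these polysaccharides, but we cannot say which or how many. The sets were pooled before binding was complete and before unbound polysaccharide was washed away. During the hour of rotation, each biotinylated polysaccharide could attach to vacant streptavidin on the other sets, so every set may carry a mixture. Antibody to a single serotype could then light up all five, with smooth dilution curves and agreeing duplicates. Buffer blanks would not reveal this. Coat each set separately, wash, block remaining sites with biotin and only then pool. Confirm specificity with single-serotype antisera, then retest the donor.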